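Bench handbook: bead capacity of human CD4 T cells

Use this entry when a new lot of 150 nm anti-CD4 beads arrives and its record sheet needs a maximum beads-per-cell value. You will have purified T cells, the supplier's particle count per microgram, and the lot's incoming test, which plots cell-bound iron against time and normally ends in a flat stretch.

Incoming curves come from one addition of beads, so they may flatten when the best binders run out, with most beads still free and the cells only about half loaded. That explanation is unproven and few products have been examined, so check each lot.

1. Put a million cells in 100 µL of cold PBS/BSA into each of five tubes, to compare one through five rounds.
2. Add 120,000 beads per cell and leave for 30 minutes at 4°C. Mix gently every 10 minutes to keep cells suspended.
3. Between rounds, pellet at 300 × g for 10 minutes and replace the supernatant with buffer and fresh beads. This is the essential step, because spent suspension has little more to give.
4. Wash twice to remove free beads, then assay iron against cell-containing standards.
5. Process CD4-negative cells likewise, because background accumulates. Include one incubation of matching total dose and time, because extra rounds increase both.
6. Record capacity where successive rounds agree, often by the third. Log the incoming value as an apparent plateau, with its dose.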